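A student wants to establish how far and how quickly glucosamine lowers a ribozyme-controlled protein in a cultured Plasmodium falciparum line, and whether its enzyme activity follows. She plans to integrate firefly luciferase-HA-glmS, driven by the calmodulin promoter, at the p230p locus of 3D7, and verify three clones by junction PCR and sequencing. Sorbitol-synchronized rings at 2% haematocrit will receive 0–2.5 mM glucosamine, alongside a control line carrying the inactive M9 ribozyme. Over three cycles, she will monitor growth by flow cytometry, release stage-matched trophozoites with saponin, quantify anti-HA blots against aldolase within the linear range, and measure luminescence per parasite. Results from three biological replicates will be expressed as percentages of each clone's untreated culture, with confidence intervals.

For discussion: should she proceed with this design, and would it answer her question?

We can follow the chain from sugar to signal. Glucosamine enters the parasite and becomes glucosamine-6-phosphate, which activates the ribozyme in the transcript's untranslated tail. Cleavage destabilizes the message, and protein falls as existing molecules turn over or are diluted by growth. The blot and the light assay then measure the amount and activity of the same protein.

Our first worry is toxicity, since glucosamine near the top of this range can slow parasites over several cycles. Delayed parasites could express less luciferase simply because calmodulin promoter activity varies with stage. However, she monitors growth, matches stages and treats an M9 line identically, so we can separate those effects from cleavage. Neither luciferase nor p230p is needed for asexual growth, so knockdown itself should not select for survivors.

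Could sample preparation mislead us? Saponin opens the red cell and vacuolar membranes while largely sparing the parasite's own membrane. That would lose an exported protein, but this luciferase should remain in the cytosol with aldolase. Washing also removes most of the haemoglobin that would absorb its light. Blots may reach their detection limit before luminescence does, but working within the linear range guards against reading that as a real divergence.

Endogenous glucosamine-6-phosphate might cause some cleavage before treatment, yet her question concerns what added glucosamine does, so each clone's untreated culture is the right denominator. Sampling trophozoites gives us timing at roughly two-day intervals. That is enough to show whether knockdown arrives in the first cycle or deepens later, although it will not yield a protein half-life.

She should go ahead as planned. I am fairly confident that the design will show the depth of knockdown, its progress across cycles and whether activity follows, with little risk of a misleading answer for this reporter.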